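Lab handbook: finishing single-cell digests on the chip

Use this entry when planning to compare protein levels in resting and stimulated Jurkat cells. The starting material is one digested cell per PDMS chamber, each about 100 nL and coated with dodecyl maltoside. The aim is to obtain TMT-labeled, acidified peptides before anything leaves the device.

1. Tag the peptides by incubating with TMT for one hour in 10% acetonitrile and 100 mM TEAB.
2. Quench with 20 nL of 200 mM Tris. Do not use the customary hydroxylamine, which with formic acid darkens PDMS channels and forms bubbles that can block them. Substituting Tris prevents this, even in TEAB.
3. Wait one hour, as chamber contents may mix slowly.
4. Only then acidify with 10% formic acid to 5% final, and incubate at 40 °C for 55 minutes.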